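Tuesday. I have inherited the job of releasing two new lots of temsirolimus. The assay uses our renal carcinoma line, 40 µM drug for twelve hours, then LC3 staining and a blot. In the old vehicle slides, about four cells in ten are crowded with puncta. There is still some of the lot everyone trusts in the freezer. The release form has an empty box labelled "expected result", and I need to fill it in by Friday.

LC3-II is consumed by the same process that makes it, so its level reflects formation divided by clearance. My vehicle cells look highly autophagic already, and good temsirolimus could clear their autophagosomes faster than it adds new ones. Writing "increase" might fail both lots wrongly. I can't assume a decrease either, so I'll run the trusted lot three times, with and without chloroquine, before filling in the box. If puncta and band drop, I'll require a matching drop that chloroquine prevents, along with loss of phospho-S6 in the chloroquine-free wells.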